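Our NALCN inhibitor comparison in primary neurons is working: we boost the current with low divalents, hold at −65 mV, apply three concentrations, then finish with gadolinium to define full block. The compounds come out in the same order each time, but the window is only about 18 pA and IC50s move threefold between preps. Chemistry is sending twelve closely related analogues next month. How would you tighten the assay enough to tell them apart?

I'd move the ranking into HEK293 cells expressing NALCN, UNC79, UNC80 and FAM155A, then confirm the best three or four in neurons. With an 18 pA window, just 2 pA of drift is over 10% of your signal, whereas the reconstituted complex can give hundreds of picoamps. Use this month to check that your existing compounds keep their order there.

In either system, use five or six half-log concentrations around the expected IC50, each applied to steady state at constant DMSO, ideally 0.1%. Run one reference compound every day and report potency relative to it. Your consistent order suggests that much of the threefold variation is shared within a prep and should cancel. Randomize and blind the analogues, starting with six to eight cells each across at least three preps, and include vehicle time courses to measure rundown.

In neurons, check your voltage. At least in neocortical cultures, low divalents can also recruit a gadolinium-sensitive outward current that partly cancels NALCN at −65 mV. In 1 µM TTX, run 50 ms steps from −100 to −50 mV without leak subtraction. If the gadolinium-sensitive part of the low-divalent response reverses well below 0 mV, measure block during steps to −100, where the window should be larger and cleaner.

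If you stay with neurons, use fast local perfusion and brief low-divalent pulses at each concentration, so every measurement has its own baseline. Average three pulses and keep gadolinium last. If recordings are too short, screen all twelve at one concentration near the reference IC50 and save full curves for the leaders.

Before the analogues arrive, run the reference as two blinded samples a few times. Their disagreement shows what you can resolve, and anything closer should go to chemistry as a tie.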